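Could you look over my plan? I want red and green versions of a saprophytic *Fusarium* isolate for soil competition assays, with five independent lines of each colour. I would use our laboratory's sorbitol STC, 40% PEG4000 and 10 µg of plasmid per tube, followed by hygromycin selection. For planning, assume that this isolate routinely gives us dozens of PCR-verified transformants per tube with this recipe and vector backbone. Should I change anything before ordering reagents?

I would leave the recipe alone. The buffer sugar becomes a real obstacle in *Ilyonectria vredehoekensis* and *I. robusta*, where sorbitol or sucrose at 200 g/L yields hardly any transformants and mannitol with 40% PEG4000 yields tens of times more. It also deserves a comparison in a fungus with no working protocol. Your isolate, on the figures you give, already produces dozens of verified transformants in sorbitol. That is the measure by which a buffer should be judged, and it comfortably exceeds the five lines you need per colour.

Here is how I would proceed.

1. Prepare one batch of protoplasts and suspend it in your normal STC.
2. Divide it among the red plasmid, the green plasmid and a no-DNA control.
3. Carry out PEG treatment, recovery and selection as you always do.
4. Pick a few spare colonies of each colour, purify them, and confirm them by PCR and fluorescence.
5. Compare their growth with the parent's before putting them into soil.

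Order your usual reagents and carry on with sorbitol.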